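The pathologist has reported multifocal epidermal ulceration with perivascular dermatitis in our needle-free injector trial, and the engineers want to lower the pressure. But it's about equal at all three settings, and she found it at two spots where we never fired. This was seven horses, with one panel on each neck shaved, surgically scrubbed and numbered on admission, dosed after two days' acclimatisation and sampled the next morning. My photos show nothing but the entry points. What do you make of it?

My best bet is that the shaving and surgical scrub damaged the skin, assuming the two unfired spots were inside the panel. Pressure can't explain ulcers where you never fired, and equal severity across settings also argues against it, so I wouldn't lower it on this evidence.

I'd consider these causes, in order:

- Razor abrasion compounded by scrubbing or antiseptic residue fits best. Horse skin prepared this way can look normal three days later and still have microscopic ulcers and perivascular dermatitis. Use clippers that leave 1 to 2 mm of hair, clean without friction and rinse well.
- The numbering could contribute if ink or solvent touched the sampled skin. Mark well outside the biopsy sites.
- Rubbing or insect bites on the bare panel are also possible. Check for contact with neck covers and feeders, and improve fly control if eosinophils are prominent.

First, give the pathologist the preparation history and ask her to reread the slides blind to setting, scoring the epidermis and the superficial and deep dermis separately. Are the ulcers centred on the injection tracks, and how old do they look? Scattered lesions with established crusts and regenerating edges favour three-day-old preparation damage over an injury from the previous day.

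Then, in two or three horses, compare untouched, clipped-only, shaved-only, clipped and scrubbed, and shaved and scrubbed patches, with no firing. Add an ink-only spot and biopsy at three days. If the original preparation reproduces the lesions, you have your answer. If untouched skin is affected too, look for background skin disease and review biopsy handling.

Once the background is quiet, repeat the three pressures on fresh skin, with randomised positions and an unfired control in every panel. If shaving is only to ease sectioning, try it immediately before biopsy, when inflammation has little time to develop, and check that the controls stay intact. If the device needs shaved skin, the healing time is uncertain, so try ten to fourteen days and confirm recovery by biopsy, bearing in mind that there will be some regrowth.

You can tell the engineers that this trial doesn't yet clear the device either, because the background damage could be hiding a smaller pressure effect.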